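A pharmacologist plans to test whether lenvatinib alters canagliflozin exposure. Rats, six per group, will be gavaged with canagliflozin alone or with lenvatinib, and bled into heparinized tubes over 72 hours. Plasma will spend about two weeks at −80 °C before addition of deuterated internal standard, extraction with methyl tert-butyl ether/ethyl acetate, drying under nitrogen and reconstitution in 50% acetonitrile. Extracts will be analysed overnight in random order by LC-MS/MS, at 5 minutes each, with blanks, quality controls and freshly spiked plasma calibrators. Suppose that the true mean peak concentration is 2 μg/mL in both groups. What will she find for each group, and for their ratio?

The main thing I would consider is loss during storage and handling, because her study samples spend two weeks frozen while her calibrators are fresh. Anything lost before the internal standard goes in would be uncorrected and would lower both means. But canagliflozin is a robust molecule. Its sugar is attached through a carbon–carbon bond, and it has no ester or amide for plasma enzymes to cleave. It would need to lose something like 15% to exceed ordinary assay tolerance, and two weeks at −80 °C with a normal thaw should cost a few percent at most. There is also no evident reason for lenvatinib to change that loss, so the ratio is safer still.

Once the deuterated standard is added, it shares any losses during extraction, drying and the wait in the autosampler. A night in 50% acetonitrile is mild treatment, and random injection order keeps drift from lining up with treatment group.

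I also considered whether metabolites could revert to the parent and inflate the reading. Canagliflozin forms ether glucuronides, which are far more stable than troublesome acyl glucuronides. They also extract poorly into these solvents and should elute earlier on a reversed-phase column, so a meaningful contribution is unlikely.

You should expect her to find about 2 μg/mL in each group and a ratio close to 1.0. Individual measurements will carry assay error of roughly 5–15%, and variation among six rats per group will move the observed means and ratio somewhat, but nothing in this procedure should introduce an appreciable systematic shift.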